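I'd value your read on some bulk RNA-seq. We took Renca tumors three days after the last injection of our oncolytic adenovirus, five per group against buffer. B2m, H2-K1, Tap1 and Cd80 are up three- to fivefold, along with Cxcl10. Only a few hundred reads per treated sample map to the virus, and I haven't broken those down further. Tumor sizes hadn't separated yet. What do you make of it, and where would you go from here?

This looks like an interferon response with increased antigen presentation, though it doesn't yet show antitumor immunity. Bulk RNA can't separate tumor cell upregulation from immune infiltration. Cd80 usually suggests myeloid cells, but even abortive infection may raise CD80 and MHC I on tumor cells, which needs checking in Renca. Sparse viral reads fit Renca's poor permissiveness without ruling out entry or a response, and unchanged sizes are unsurprising this early.

First split the viral reads into early and late transcripts, since E1A with few late reads would suggest abortive infection. Check Ptprc, Cd8a, Ifng and Cd274 too.

Then run flow at days three and seven for H-2Kd, CD80 and PD-L1 on CD45-negative cells, CD80 on myeloid cells, and CD8 counts. To test for a direct effect, compare E1A, H-2Kd and CD80 in infected and mock Renca cultures. In mice, include a nonreplicating vector lacking E1A to test whether particle sensing explains everything, and an ELISpot against uninfected Renca for tumor specificity. If CD8 cells and PD-L1 rise, try adding PD-1 blockade.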